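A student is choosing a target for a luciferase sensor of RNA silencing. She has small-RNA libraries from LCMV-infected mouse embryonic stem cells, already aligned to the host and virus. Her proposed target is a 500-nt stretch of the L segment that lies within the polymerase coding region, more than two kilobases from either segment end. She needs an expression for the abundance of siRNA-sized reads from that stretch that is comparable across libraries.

Small-RNA reads arise when longer RNAs are cut and the pieces are ligated, copied and sampled by a sequencer. Dicer contributes pieces of about 22 nt from both strands of a duplex, which motivates counting reads of 21–23 nt.

In LCMV infection, that count can be inflated when it covers segment termini. Largely Dicer-independent 5′-end fragments with a non-templated G peak at 20 nt there and extend into the window, so they need their own tally. Her stretch lies kilobases from either terminus. Such short terminal fragments cannot map within it, and ordinary size selection applies.

Let N be the number of 21–23-nt reads in the stretch on both strands, and let M be the host miRNA count. Both scale with sequencing depth, so division cancels depth and gives an abundance of 1,000,000 × N ÷ M. She can use this directly, with no further filter. As with any such count, she should look for a peak near 22 nt on both strands before interpreting it as siRNA.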